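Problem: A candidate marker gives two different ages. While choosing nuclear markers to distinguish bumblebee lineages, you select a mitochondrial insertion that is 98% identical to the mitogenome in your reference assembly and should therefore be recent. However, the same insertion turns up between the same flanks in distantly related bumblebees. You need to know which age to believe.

Action: Recheck the reference's bases. Assembly may have overwritten an old insertion with mitochondrial reads, leaving its location correct but making it look several times too young. Extract the locus from independent assemblies, including your own species, and align every copy to the same doubled mitogenome. Compare their identities, which should nearly match. If the reference stands several points higher, discard its date. The discrepancy alone does not prove the cause, so rebuild the insert from flank-anchored long reads or amplicons. Date only a sequence that independent evidence supports.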